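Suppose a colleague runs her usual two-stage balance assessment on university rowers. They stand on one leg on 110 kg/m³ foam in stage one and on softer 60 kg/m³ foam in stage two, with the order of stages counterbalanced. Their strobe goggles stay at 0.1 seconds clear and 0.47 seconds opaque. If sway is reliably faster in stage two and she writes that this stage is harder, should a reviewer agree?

The grading would need checking if she had made stage two by lengthening the goggles' opaque phase. That raises occlusion while slowing flicker, and on a firm surface it can leave single-leg sway no greater.

Her goggles, however, deliver 82.5% occlusion at 1.75 Hz in both stages. What changes is the support, and moving from firmer to softer foam does grade difficulty. She has also counterbalanced the order. The reviewer should accept her ordinary comparison of sway velocities and her conclusion that stage two is harder.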